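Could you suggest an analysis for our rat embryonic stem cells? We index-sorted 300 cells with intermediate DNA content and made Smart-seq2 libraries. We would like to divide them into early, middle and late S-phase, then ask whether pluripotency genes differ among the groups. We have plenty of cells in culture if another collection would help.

Most people would convert gene symbols and run Seurat's default scoring. However, its G1 label only means two negative scores. In mouse stem cells, it can cover most S-phase cells, well beyond the intuitive quarter, while S and G2/M calls mark early and late S. Whether rat cells behave likewise is uncertain, so check the labels against your recorded DNA content, and group by DNA for now. Then sequence DNA and RNA from the same fresh cells and select genes tracking the fraction of genome replicated. Even mouse markers may transfer poorly.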